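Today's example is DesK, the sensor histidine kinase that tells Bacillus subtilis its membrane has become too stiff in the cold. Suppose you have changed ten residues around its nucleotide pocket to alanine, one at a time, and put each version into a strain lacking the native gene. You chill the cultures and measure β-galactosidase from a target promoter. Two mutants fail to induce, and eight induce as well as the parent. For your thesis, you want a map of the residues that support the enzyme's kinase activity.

Those eight are still unresolved, and to place them on your map you must measure autophosphorylation directly. A cell may need only a fraction of its kinase activity to switch a promoter fully on, so a badly weakened enzyme can look perfect. More cultures will give you the same full response, and a Western blot only tells you that the protein is there.

First, complete the cold induction with wild type and empty vector alongside, and check receptor abundance in the two failures.

Second, purify the variants, starting with the eight. Include wild type and a negative control with alanine replacing the phosphoaccepting histidine. DesK has no receiver domain, but for a kinase that does, you would change the receiver's aspartate to alanine in every construct to stop phosphate moving onward.

Third, run a wild-type time course to find where labeling is linear. If you sample late, slow enzymes can catch up.

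Fourth, incubate equal amounts of protein with [γ-32P]ATP, sample within that window, and run SDS-PAGE. Measure label by autoradiography and protein by Coomassie staining. Do this at least three times.

Fifth, plot background-subtracted label per protein against time, and divide each mutant's slope by the wild-type slope.

Finally, choose a cutoff outside the variation among wild-type preparations. One half is a reasonable, though arbitrary, start. Below it, a residue is important if induction failed with receptor present, and important but masked if induction was normal. Normal results in both assays mean unimportant under these conditions. Failed induction with normal labeling calls for tests of phosphotransfer, phosphatase activity and localization. If the confidence interval spans the cutoff, make no call.

Before reporting both assays, check weak variants for aggregation by size-exclusion chromatography. If one works in cells but seems dead in the tube, suspect purification damage or an insensitive assay.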